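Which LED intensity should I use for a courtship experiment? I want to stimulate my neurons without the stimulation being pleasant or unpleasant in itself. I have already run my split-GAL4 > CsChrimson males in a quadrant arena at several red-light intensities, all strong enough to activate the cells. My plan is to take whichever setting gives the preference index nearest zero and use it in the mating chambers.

That setting could be aversive. Empty split-GAL4 flies with CsChrimson can prefer red light, so zero may mark where avoidance balances attraction. Support for this is limited, so check your stocks.

At every intensity, interleave your males with matched empty split-GAL4 males sharing their effector, rearing and retinal diet. Ordinary empty GAL4 may miss the attraction. Calculate ΔPI = your line's mean index − the control's mean index. Decide beforehand what difference is negligible, and choose an intensity whose entire ΔPI confidence interval lies within that margin. If none qualifies, you haven't established a neutral setting.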